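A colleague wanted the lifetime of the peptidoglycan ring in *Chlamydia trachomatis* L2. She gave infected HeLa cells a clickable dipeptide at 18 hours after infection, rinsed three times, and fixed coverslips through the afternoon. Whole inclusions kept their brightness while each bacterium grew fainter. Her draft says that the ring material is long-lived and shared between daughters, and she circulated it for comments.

The draft's conclusion does not yet follow. A ring that is constantly destroyed and rebuilt from probe left after rinsing would give the same pictures, even with excess unlabeled dipeptide present. She needs to stop incorporation during the chase.

She should first verify that 125 µM MP265 prevents labeling when supplied alongside the probe. She can then compare chases in MP265, vehicle and excess D-Ala-D-Ala, fixing at 0, 5, 15, 30, 45 and 60 minutes and hourly afterward. On spare coverslips, she should withdraw the drug after an hour and fix 30 and 60 minutes later. Rings that vanish and then reappear without fresh probe reveal a reservoir.

Fitting background-subtracted total signal per inclusion under the drug to L(t) = A·exp(−kt) + C gives a half-life of ln(2)/k. This describes arrested cells, whose degradation may differ from normal. A counterstain, a viability assay and a repeat with A22 will guard against lysis and drug artifacts. She can call the material long-lived only if its label survives a verified block.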